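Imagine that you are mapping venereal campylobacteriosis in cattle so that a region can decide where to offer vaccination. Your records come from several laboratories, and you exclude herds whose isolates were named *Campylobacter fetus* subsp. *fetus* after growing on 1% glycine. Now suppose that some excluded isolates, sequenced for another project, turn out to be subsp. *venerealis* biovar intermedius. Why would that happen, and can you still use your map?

*Venerealis* can grow on that plate, though thin evidence leaves us unsure how commonly. Intermedius is the type most often misnamed *fetus*. Its tolerance might explain that, but so might medium, inoculum or plate reading.

Your exclusions are therefore only presumptive. A laboratory confined to biochemistry should compare genotyped controls across several glycine concentrations on its own medium. Growth above 1.1% is the first requirement to try for *fetus*, without any proof that it works better.

Mark those herds unresolved, and have their isolates typed genetically before you allocate vaccine.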